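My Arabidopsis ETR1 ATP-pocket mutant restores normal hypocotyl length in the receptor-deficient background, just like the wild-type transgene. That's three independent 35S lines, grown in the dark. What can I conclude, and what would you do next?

When overexpressed, your mutant can still repress ethylene responses in dark-grown seedlings. That's expected, since ETR1 kinase activity is largely dispensable for this. It doesn't establish fully normal function, because 35S expression can hide a partial defect and any remaining receptors may help. Nor does it tell you whether the residue matters for catalysis, since a normal, weakened or dead kinase could each rescue.

Next, run an ethylene dose response (or 0 to 10 µM ACC, four days dark) beside the wild-type transgene and untransformed background, and blot for ETR1. Rescue in air doesn't show that ethylene can switch the receptor off.

Meanwhile, start native-promoter lines and compare those with matched protein levels, including growth recovery after ethylene removal, which is sensitive to kinase defects. Before calling it kinase-dead or kinase-normal, measure autophosphorylation in vitro beside wild type and an H353A control, using early time points because late ones can hide a slow enzyme.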